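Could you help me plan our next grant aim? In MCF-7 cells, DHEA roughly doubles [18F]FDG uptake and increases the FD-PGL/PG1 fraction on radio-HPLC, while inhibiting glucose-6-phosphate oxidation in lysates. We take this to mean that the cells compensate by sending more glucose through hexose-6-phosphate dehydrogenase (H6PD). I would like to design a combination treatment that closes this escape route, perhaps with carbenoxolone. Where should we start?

First establish that the escape route exists. DHEA, like G6PDi-1, can produce your pattern where the metabolite falls with G6PD knockdown and is almost untouched by H6PD knockdown. Your lysate result cannot predict the direction of FDG metabolism, and the rise does not demonstrate greater native glucose flux.

1. Make separate G6PD and H6PD knockdowns your deciding experiment. Blot for both at about 72 hours.
2. Give these cells and controls vehicle, DHEA or G6PDi-1, and label for an hour in 1 g/L glucose. Test carbenoxolone separately, since it acts indirectly and may behave differently.
3. Multiply each peak's fraction of the total area by uptake per cell. An accompanying increase in FDG-1-phosphate suggests a wider metabolic shift.
4. Repeat the lysate assay with FDG-6-phosphate alongside glucose-6-phosphate, with and without drug (30 mM substrate, 0.6 mM NADP+, 340 nm). DHEA may actually favour oxidation of the analogue.

Build the aim around H6PD only if its knockdown reduces the peak under DHEA. Evidence is limited and other groups' findings differ, so let your MCF-7 controls settle this.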